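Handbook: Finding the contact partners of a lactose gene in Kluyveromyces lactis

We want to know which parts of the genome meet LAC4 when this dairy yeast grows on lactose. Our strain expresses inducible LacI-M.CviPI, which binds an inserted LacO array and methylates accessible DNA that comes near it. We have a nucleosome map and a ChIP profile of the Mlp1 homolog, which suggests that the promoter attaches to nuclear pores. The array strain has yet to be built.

The usual design puts the array right beside the promoter, but that risks missing most partners. Pore-bound DNA probably moves too little to carry the enzyme far. In Saccharomyces cerevisiae, an array within about 3 kb of an attachment detects several-fold to over tenfold fewer distant contacts than one 6–9 kb away.

1. Measure from each possible insertion to the nearest Mlp1 peak on both sides, because stepping away from one anchor can bring you up to another.
2. **Insert the array 7–9 kb from the nearest peak.** The intervening chromatin should give it room to move. Much farther out, partners increasingly lie away from pore sites.
3. Build a second strain at 2–3 kb to pick out the closest partners. The spacing rule is untested in K. lactis, so this pair also tells you whether it applies.
4. Use 256 LacO repeats and induce weakly for about two hours. Choose the dose giving the most local methylation relative to an enzyme-only strain, since free enzyme also marks DNA.
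5. Immunoprecipitate methylated DNA, sequence it, and count reads per nucleosome-depleted region. Fixed bins would dilute the signal.
6. Accept gains over the control with log2 fold change above 0.7 and adjusted P below 0.05. Score those beyond 30 kb or on other chromosomes as long-distance.
7. Record the anchor distance beside each count, and compare only similarly spaced arrays. Good local methylation cannot vouch for a short list, because it persists near an anchor.
8. Check that partners are bound by the Mlp1 homolog more often than nucleosome-depleted regions overall. Then make the equivalent of an MLP1 MLP2 double deletion, which should remove pore-dependent distant contacts and spare local ones.
9. Confirm selected pairs by targeted 3C, as 4C, Hi-C and Micro-C usually miss such contacts.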